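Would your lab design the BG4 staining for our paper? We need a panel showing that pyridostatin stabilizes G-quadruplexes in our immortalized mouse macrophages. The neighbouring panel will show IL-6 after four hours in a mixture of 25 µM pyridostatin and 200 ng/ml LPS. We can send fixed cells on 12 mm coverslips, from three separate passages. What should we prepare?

Your IL-6 panel involves two agents, whereas our panel makes a claim about one. Where two treatments affect the same cellular process, their combined endpoint can conceal what either does alone. Both of yours affect transcription, and quadruplex formation depends partly on it, though whether that explains their interaction is uncertain. Coverslips matching the IL-6 wells would probably show no increase, and readers would conclude that the compound had failed.

Pyridostatin can lose its BG4 increase in these cells when LPS accompanies or precedes it, yet the mixture still suppresses cytokines. So please send unstimulated cells, treated for four hours with vehicle or 25 µM pyridostatin, prepared independently from each passage. We will quantify nuclear intensity and plot the three treated-to-vehicle ratios. If all exceed one, the legend can report stabilization at your assay dose, specifying that it was measured without LPS.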